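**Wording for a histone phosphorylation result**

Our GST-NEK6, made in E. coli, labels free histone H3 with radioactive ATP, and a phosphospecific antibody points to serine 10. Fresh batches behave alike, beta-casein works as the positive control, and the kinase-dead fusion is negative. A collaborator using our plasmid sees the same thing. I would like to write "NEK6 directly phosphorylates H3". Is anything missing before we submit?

Remove the GST and retest H3 alongside beta-casein before you write that sentence. A GST-kinase preparation can reproducibly label a substrate that the untagged kinase does not, while its activity on an established substrate looks entirely normal. The whole H3 band could depend on the tag.

Your controls cannot reveal this. Casein shows that the enzyme is active, the dead mutant loses genuine and tag-enabled activity alike, and your collaborator is using the same fusion. Here is what I would do.

1. Divide one batch in two. Cleave one portion and remove the released GST and protease. Handle the other identically without protease. Confirm complete cleavage and intact kinase on a stained gel.
2. Prepare His- or FLAG-tagged NEK6, ideally including some from a different host.
3. Test each form on both substrates, with the same molar concentrations, reaction times and exposures.
4. Use an enzyme dilution series to find the linear range. There, calculate (H3 signal − background)/(casein signal − background) for each form. General loss of activity lowers both signals, whereas altered specificity shifts the ratio.
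5. Titrate Aurora B, a known serine 10 kinase, in parallel, and try nucleosomes as well as free H3. This shows whether the activity is substantial and extends to the native substrate.

If the ratios agree, your negative mutant lets you claim direct phosphorylation in vitro, and you should give the relative efficiency. If cleavage eliminates H3 labelling but spares casein labelling, report activity that depends on the tagged preparation. If it eliminates both, you may have damaged the enzyme.

The evidence for this effect comes from a single kinase, and its cause and frequency are unknown, so NEK6 may well pass. Word any negative as "not detected under these conditions", since another readout or substrate form might reveal weak activity. None of these outcomes establishes what happens in cells.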